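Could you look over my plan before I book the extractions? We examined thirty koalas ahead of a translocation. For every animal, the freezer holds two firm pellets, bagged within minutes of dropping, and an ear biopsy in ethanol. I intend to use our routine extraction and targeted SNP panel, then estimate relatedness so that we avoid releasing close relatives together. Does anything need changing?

Your routine workflow is suitable, using the ear biopsies. Collection needs rethinking when pellets are the source of the animal's DNA. Its cells sit on the outside, and shaving a frozen pellet can leave most loci uncalled, so fresh pellets are better shaken in lysis buffer and the wash frozen. You have tissue rich in koala DNA from all thirty, so there is no reason to collect again.

1. Let the ethanol evaporate from a small piece of each biopsy.
2. Digest it with proteinase K and extract with your usual tissue kit, including a blank.
3. Measure the DNA and adjust it to the genotyping provider's requirements.
4. Submit all thirty, with a few duplicates to check genotype agreement.
5. Divide uncalled loci by panel loci for each animal, and repeat poor samples from the remaining tissue.
6. Filter unreliable loci, estimate pairwise relatedness and allocate close relatives to different release groups.

The pellets can stay frozen for any later diet work.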